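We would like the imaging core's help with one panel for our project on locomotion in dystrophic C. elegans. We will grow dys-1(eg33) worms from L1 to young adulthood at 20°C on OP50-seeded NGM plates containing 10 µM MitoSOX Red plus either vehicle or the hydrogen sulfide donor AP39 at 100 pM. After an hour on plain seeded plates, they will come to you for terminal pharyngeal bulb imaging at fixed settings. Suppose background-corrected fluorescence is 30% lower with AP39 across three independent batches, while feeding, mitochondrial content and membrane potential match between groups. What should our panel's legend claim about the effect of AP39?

We should start with what AP39 carries besides its sulfide-releasing group, which is a triphenylphosphonium cation, the same targeting group that MitoSOX uses. Such cations can depolarize mitochondria and reduce dye uptake. But we have 100 pM donor against 10 µM probe, a hundred-thousandfold difference, and membrane potential matches. That ratio also makes direct quenching or chemical consumption of the dye an implausible source of a 30% drop.

The OP50 is alive and delivers dye as well as food, so altered eating could change loading, but feeding matches too. The hour on plain plates clears labeled bacteria from the lumen in both groups. Having fewer mitochondria would dim the bulb, which the matched content excludes, and the vehicle is common to both arms. Prolonged MitoSOX exposure may itself stress mitochondria, but that is a shared condition of the comparison.

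That leaves what the signal means. MitoSOX gives red products through both superoxide and other oxidation routes, and ordinary imaging doesn't separate them, so we can speak of mitochondrial oxidants without putting a number on superoxide. Likewise, a vehicle comparison tests AP39 as a whole compound, which is all this panel needs to do. Fixed settings, background correction and three independent batches support that comparison.

We can be fairly confident in this legend: "AP39 (100 pM) reduced MitoSOX Red fluorescence in the terminal pharyngeal bulb of young adult dys-1(eg33) worms by 30% relative to vehicle, consistent with lower mitochondrial oxidant levels (three independent batches). Feeding, mitochondrial content and membrane potential were comparable between groups."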